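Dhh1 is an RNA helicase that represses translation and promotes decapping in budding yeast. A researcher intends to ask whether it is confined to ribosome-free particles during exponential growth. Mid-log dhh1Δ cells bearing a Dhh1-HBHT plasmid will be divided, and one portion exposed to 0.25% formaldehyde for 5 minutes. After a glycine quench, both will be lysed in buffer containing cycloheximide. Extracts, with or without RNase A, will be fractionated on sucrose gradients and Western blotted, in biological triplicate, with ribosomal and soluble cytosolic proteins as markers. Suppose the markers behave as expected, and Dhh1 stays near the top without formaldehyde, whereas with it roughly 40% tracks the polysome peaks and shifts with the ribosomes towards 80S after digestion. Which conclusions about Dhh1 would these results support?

The blot tells me how fast the particle carrying tagged Dhh1 sediments, so I first ask what I would see if Dhh1 never went near a translating ribosome. Formaldehyde might fix it into large ribosome-free granules, or glue it to whatever was nearby. Granules could reach the heavy fractions, but they would have no reason to follow the polysome peaks and then gather at 80S after RNase. I would expect them to stay heavy or release Dhh1 towards the top. Indiscriminate crosslinking would have to capture a large share of the protein to produce 40%, and it should drag the soluble marker down too. That marker behaves, and the fixation is mild, so neither explanation is persuasive.

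Next I wonder whether the tagged, plasmid-borne protein represents native Dhh1. To overturn the result, the tag or excess expression would have to create ribosome association where there normally is none. A partial loss of function might alter the proportion, but it is much less likely to produce this whole pattern, and there is no untagged copy to displace the fusion from its usual partners. Rescue of the dhh1Δ growth defect and a comparison with native expression are easy checks, but nothing here suggests a problem.

I would conclude that Dhh1 is not confined to ribosome-free particles during exponential growth. A substantial pool associates with polysomes, through contacts that are too labile to survive lysis and sedimentation without fixation, which explains why the untreated extract shows it at the top. Its movement to 80S indicates that it is held on or close to ribosomes, directly or through a partner or a short protected stretch of mRNA. I would treat 40% as the fraction captured under these conditions, which need not equal the occupancy in living cells. The results would not establish direct ribosome binding, or show that Dhh1 represses those messages or slows their elongation.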